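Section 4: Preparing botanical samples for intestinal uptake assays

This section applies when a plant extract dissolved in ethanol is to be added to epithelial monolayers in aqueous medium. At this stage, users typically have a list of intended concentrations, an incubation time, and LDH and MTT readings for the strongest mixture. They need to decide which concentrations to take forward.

1. Assay every intended concentration in a twofold series extending eightfold below the lowest, matching ethanol and incubation time. Intermediate concentrations can damage membranes while the strongest appears harmless.
2. Measure cell-free absorbance before and after gentle centrifugation. Increasing percentage losses indicate precipitation, a plausible but unproven explanation for such reversals.
3. Convert LDH to 100 × (test − vehicle) / (maximum lysis − vehicle), so one limit applies throughout.
4. Exclude everything from the first result over 10% upward. Neither apparent recovery nor normal early MTT establishes that membranes are intact.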